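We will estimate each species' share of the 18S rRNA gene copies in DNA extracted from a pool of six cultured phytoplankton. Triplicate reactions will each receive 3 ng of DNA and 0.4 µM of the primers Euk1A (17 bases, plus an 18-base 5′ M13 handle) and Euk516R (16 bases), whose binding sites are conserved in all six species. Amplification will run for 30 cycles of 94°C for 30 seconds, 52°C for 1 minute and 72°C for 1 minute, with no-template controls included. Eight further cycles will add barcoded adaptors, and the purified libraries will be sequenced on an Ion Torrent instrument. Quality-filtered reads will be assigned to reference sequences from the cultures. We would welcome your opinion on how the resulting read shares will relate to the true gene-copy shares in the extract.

Amplicon counting grew up on bacterial 16S genes, and it relies on templates that prime equally well, copy similarly and are similar in length. Your extract largely meets those conditions. Differences in lysis and copies per cell, which usually trouble phytoplankton work, lie upstream of the quantity you are estimating.

The M13 handle deserves a thought because it doubles the forward primer's length. To distort shares, however, it must favour some species over others. It is initially unpaired, while the same 17 bases anneal to every template, and once incorporated it gives all products an identical extended site. Chance pairing with flanking DNA could matter slightly in the earliest cycles, but any hairpin or dimer would lower yield for all six alike.

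Differences within the amplicon could accumulate. A sustained 3% advantage per cycle gives roughly twofold enrichment over 25 effective cycles. Your 3 ng will probably reach a plateau before cycle 30, when reannealing can also hold back abundant products. Still, these are homologous sequences, normally of moderate GC content, and a minute is ample for extension. I would expect modest shifts, far short of those caused by primer mismatches.

Finally, the product is roughly 560 bases before adaptors, which is long for Ion Torrent. Demanding full-length reads could select among species according to their homopolymers or length. With templating chemistry suited to that size and reads trimmed to a common length, this should be minor, since partial reads will usually distinguish six known references.

I would therefore expect read shares to approximate the gene-copy shares in the extract, roughly within twofold, with large abundance differences preserved and close rankings or very rare species less certain. The M13 handle needs no redesign. Report the results as estimates of 18S copy shares, which can differ greatly from shares of cells or biomass.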